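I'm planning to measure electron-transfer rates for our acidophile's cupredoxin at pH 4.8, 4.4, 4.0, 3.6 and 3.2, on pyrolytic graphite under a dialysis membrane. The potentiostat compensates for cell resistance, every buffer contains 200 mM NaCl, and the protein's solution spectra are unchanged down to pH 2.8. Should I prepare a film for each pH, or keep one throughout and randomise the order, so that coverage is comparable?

Ohmic drop is the standard objection to rates taken from peak separations, but your salt and compensation deal with that.

Reusing a sample in random order assumes that no condition leaves a lasting mark. For a protein in contact with an electrode, acid may leave one even when the dissolved form is unaffected. The surface probably forces a structural change that raising the pH can't undo.

Your lowest value lies beyond pH 3.5, where this protein's wave on graphite all but vanishes for good, and you can't count on the salt to protect it. Once 3.2 came up, every later measurement would be made on a damaged film. Randomising would make that damage look like scatter, or like poor electron transfer at harmless pH values.

Use separate films, because any of the acid steps could be final. Complete the scan-rate series at 4.8 first. Then work downwards, scanning each new film at 4.8, at its test pH, and at 4.8 again. Express its last baseline-subtracted peak area as a fraction of its first, and set that against a control exchanged equally often at 4.8. This defines the usable range on your graphite. Fit rates only within it, and take neither rates nor midpoints from residual bumps.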